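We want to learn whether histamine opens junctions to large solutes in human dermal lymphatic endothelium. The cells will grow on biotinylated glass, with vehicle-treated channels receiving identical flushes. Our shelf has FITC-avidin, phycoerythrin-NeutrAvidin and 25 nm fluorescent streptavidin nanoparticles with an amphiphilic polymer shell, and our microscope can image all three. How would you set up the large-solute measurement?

People often worry that flushing will itself disturb the monolayer, but your vehicle channels account for that.

The subtler issue is inferring the width of an opening from the size of whatever turns up beyond it. This works only if the opening is the sole way there. A probe able to penetrate the surrounding wall will accumulate even when everything is shut.

Your nanoparticles could be such a probe. Similarly coated quantum dots appear to pass through rat microvascular cells, with baseline apparent permeability some four times that of albumin-sized avidin. The coating's role is unproven, and your particles and cells differ, so this is only a suspicion. If it holds, resting junctions would seem open, and a real histamine response could be obscured by the background.

Size comparisons need tracers that share a route, so use phycoerythrin-NeutrAvidin as the large solute and FITC-avidin as its reference. Confirm linear fluorescence and ample binding capacity in cell-free channels. Then perfuse about 0.1 µM in 1% albumin, flush and image every two minutes for twenty minutes, and compare slopes, normalised to luminal intensity, between histamine and vehicle. Overlay the deposits on cell outlines to check for lines and corner spots. Map the nanoparticles separately if they interest you, and leave them out of any claim about junctions if they appear diffusely over cell bodies.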